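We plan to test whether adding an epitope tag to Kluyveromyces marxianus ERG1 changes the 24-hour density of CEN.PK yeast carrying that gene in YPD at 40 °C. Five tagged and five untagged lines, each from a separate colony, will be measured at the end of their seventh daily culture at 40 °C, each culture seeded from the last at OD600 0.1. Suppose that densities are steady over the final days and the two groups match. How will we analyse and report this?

We will compare the five final OD600 values from each group using a two-sided Welch's t-test at a significance level of 0.05. Each colony-derived line counts as one replicate. We will give both means, their standard deviations, and the difference with its 95% confidence interval.

Matching densities can mislead when cultures have only just left 30 °C. In this background and medium at 40 °C, the advantage of K. marxianus ERG1 over the native gene is undetectable in 24-hour readings for the first two daily passages and emerges in the third. A tie after a day or two would therefore call for further transfers.

Our measurements will come from the seventh consecutive hot passage, with growth already stable. They describe the sustained performance we want to compare, so the ordinary interpretation applies and the series needs no extension.

If the groups do not differ, we will report that the tag causes no detectable change in 24-hour density after seven passages in YPD at 40 °C, and close the experiment.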